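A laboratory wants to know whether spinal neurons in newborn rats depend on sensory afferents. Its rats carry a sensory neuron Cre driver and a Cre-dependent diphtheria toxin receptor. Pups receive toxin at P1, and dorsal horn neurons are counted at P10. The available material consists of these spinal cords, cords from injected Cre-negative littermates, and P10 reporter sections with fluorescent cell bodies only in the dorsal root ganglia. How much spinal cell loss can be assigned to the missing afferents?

Start with a spinal population that would normally contain N cells. Suppose a fraction d carries enough receptor at dosing to be killed, and a fraction s of the remainder dies from losing afferents. Ignoring replacement and other interactions, the surviving count is

A = N × (1 − d) × (1 − s).

Counting gives only the product A/N. Reading 1 − A/N as s therefore requires d = 0.

The P10 reporter seems to establish this, because recombination is permanent. However, d depends on receptor present at P1, whereas the image records fluorescence nine days later. Detectable label can disappear, for reasons that remain unknown, and very little receptor suffices for killing. Even d near one half can go with a blank endpoint image. The procedure follows from this gap.

1. Find where d could exceed zero. Map the reporter at P1, including the spinal segments to be counted, and regard even faint populations as possible direct targets. This step matters most.

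2. Locate the deaths in time. Dying cells are cleared, so each stain samples a short window. Stain for cell death and microglial accumulation daily through P10, since a wave can crest five or six days after dosing and soon disappear.

3. Measure A/N. Count each lamina in fixed-width strips and report 100 × ablated count / control count against the injected Cre-negative littermates. Choose specificity controls from populations unlabeled at P1.

4. Set d to zero experimentally. Deliver the receptor to sensory neurons alone, without the driver, and dose at P1.

5. Ablate any suspect spinal population alone. Assign a deficit to afferent loss when step 4 reproduces it and this lesion does not.

The size and delay mentioned here rest on limited evidence from one mouse driver, so measure both in these rats. Early label makes direct killing plausible, but it does not establish that s is zero.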